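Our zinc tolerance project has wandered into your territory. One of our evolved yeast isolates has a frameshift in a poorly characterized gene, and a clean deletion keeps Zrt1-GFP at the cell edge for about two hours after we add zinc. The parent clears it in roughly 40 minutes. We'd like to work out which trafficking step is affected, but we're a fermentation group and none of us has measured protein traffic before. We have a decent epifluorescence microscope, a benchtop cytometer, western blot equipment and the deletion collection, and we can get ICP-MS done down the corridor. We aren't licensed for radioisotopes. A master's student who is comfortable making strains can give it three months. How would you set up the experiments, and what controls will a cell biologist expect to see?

My first bet is slow ubiquitination or internalization, since zinc normally triggers Rsp5-dependent endocytosis of Zrt1. The alternatives are recycling back from endosomes, or slow zinc uptake weakening the trigger.

Spend the first month making strains and quantifying clearance. Induce log-phase cells in low-zinc medium, add your usual zinc dose, and sample at 0, 15, 30, 60, 120 and 180 minutes into ice-cold sodium azide and sodium fluoride, 10 mM each. Rely on zinc to shut off the native ZRT1 promoter, because the usual synthesis inhibitor, cycloheximide, can block recycling and might hide your phenotype. Measure rim intensity in about 100 cells per sample and blot for GFP, since free GFP reports vacuolar delivery. Warm samples to 37°C, because boiling aggregates transporters. GFP lingers in the vacuole, so cytometry will underestimate clearance.

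In month two, locate the step:

- Repeat the time course with and without 100 µg/ml cycloheximide. A delay in both favours slow internalization, while a delay only without the drug suggests recycling or continued synthesis. The block applies to the uracil permease Fur4 but may not extend to Zrt1, so check that the drug stops internalized Zrt1 returning to the surface in vps4Δ after zinc washout.
- Compare parent and mutant by ICP-MS over the first 30 minutes, using EDTA-washed cells. Normal accumulation argues against a weak trigger.
- Follow Mup1-pHluorin by cytometry after adding 20 µg/ml methionine to methionine-free cultures. A delay suggests a general trafficking defect. Use methionine prototrophs, which BY4741 is not.
- Pulse and chase FM4-64. Slow uptake implicates the endocytic machinery, while normal uptake favours cargo recognition or sorting.
- Block endocytosis with 200 µM latrunculin A once some Zrt1 is inside, leaving out cycloheximide. Rims that brighten again suggest recycling, especially if deleting RCY1 also reduces your mutant's rim signal.

Reviewers will expect these controls:

- Rescue the deletion with the wild-type gene, and test the frameshift allele alongside.
- Include end3Δ for blocked internalization, vps4Δ for failed endosomal sorting and pep4Δ for blocked degradation, all verified by PCR.
- Run untagged, no-zinc and cycloheximide-only samples, plus a Pgk1 loading control.
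- Show that tagged Zrt1 supports low-zinc growth and starts at similar levels in both strains, and that zinc represses its transcript in both.
- Score three independent experiments blind.

Keep month three for replicates and localizing your protein. If recognition looks responsible, immunoprecipitate Zrt1-GFP and blot for ubiquitin, using an end3Δ background to preserve the modified forms.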